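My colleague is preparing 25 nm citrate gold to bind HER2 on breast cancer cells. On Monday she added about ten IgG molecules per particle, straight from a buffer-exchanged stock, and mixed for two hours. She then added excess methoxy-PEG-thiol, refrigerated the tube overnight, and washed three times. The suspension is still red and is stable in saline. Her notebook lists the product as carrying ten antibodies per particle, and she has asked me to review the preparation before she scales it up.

Remake the batch with the IgG on a sulfur-terminated PEG linker, and measure what remains after washing. Adsorbed antibody can drop below detection after a night in excess PEG-thiol, probably because thiol displaces it. Adding it first and below saturation does not ensure its survival, and PEG alone would explain the stable red color. With the linker, plan on keeping about half.

1. React the IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody, in HEPES-buffered saline, pH 8.6, overnight at 4 °C.
2. Mix with bare gold for two hours at 4 °C. Start near ten IgGs per particle, titrating to stay below the input that causes aggregation.
3. Add excess 5 kDa methoxy-PEG-thiol, leave overnight at 4 °C, and wash by centrifugation. Process unmodified IgG identically as a control.
4. Determine the washed particle concentration at 450 nm, using an extinction coefficient of about 1.1 × 10⁹ M⁻¹ cm⁻¹.
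5. Strip about 10¹² particles with DTT, expecting roughly 1.2 µg of linked IgG. Heat with SDS at 95 °C for 15 minutes and pellet the gold.
6. Run the supernatant on SDS-PAGE with a fluorescent stain. Include unmodified and PEGylated standards, because PEG shifts the bands.
7. Calculate antibodies per particle as (protein mass / protein molar mass) / moles of particles. Report an empty lane as an upper bound set by the faintest visible standard.

The evidence for this loss is limited and laboratories differ, so her unmodified control should decide whether it happens here. Assaying supernatants before and after backfilling will locate any loss. She should measure each batch and confirm binding to HER2-positive cells against PEG-only gold before scaling up, since soluble-receptor assays can flatter weak binders.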